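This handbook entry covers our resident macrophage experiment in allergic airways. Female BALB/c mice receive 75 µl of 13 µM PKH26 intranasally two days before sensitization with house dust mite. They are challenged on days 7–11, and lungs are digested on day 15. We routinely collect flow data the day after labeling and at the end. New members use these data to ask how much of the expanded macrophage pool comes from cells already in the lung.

Neither routine harvest falls within the challenge week, when dendritic cells can transiently carry PKH26. Add the following steps.

1. Harvest three or four labeled, allergen-exposed mice on day 8 and again on day 11. The peak of uptake is not established, so one negative day is inconclusive.
2. Include labeled saline controls for comparison and an undyed, allergen-exposed mouse for autofluorescence. Saline mice alone may look clean.
3. Identify dendritic cells by their lack of CD64 and MerTK coexpression before viewing dye, because they share CD11c, CD11b and MHCII with interstitial macrophages. Gate monocytes, eosinophils and neutrophils too, but expect that they can stay negative despite transfer.
4. Use one panel throughout, reporting labeled counts and labeled cells divided by all cells per gate. Dendritic cell numbers can fall, making either measure misleading alone.
5. Measure alveolar and interstitial baselines separately, because both gates can label well. Include Siglec-F to detect alveolar contamination.
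6. Pass the check if non-macrophages stay near control levels. Otherwise, repeat the analysis with stricter dendritic cell exclusion and support residency independently, since spillover inflates the resident share.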